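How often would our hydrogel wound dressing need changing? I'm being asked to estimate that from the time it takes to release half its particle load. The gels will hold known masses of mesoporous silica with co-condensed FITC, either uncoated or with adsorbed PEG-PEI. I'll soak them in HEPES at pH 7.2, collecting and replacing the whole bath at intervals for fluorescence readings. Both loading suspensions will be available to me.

Most people would start with one curve from uncoated particles. But the coated ones shine only about a fifth to a twentieth as brightly in this buffer, so an exhausted dressing could seem nearly full.

I'll measure each loading suspension's brightness and dilute each in bath buffer as its own standards. Baths, standards and blanks get one part 10 M NaOH to nine parts liquid, overnight rocking, and one reading at 490 nm excitation and 520 nm emission. Using the matching slope, I'll total bath volume × (signal − blank)/slope over time and find when each dressing has released half its label.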